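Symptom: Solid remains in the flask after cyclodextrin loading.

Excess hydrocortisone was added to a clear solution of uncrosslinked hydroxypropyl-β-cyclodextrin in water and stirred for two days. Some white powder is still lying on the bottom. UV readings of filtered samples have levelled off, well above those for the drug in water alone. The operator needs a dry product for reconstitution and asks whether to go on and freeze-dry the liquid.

A cyclodextrin carrier takes up only dissolved drug, and the bound drug then goes wherever the carrier goes. This causes trouble with insoluble, crosslinked nanosponges. Water supplies them with very little of a poorly soluble drug, and loaded particles can sink out of the fraction being dried. For those materials, soaking in concentrated ethanolic drug and filtering off the solid can work far better.

Here the cyclodextrin is uncrosslinked and dissolved. As it binds hydrocortisone, more crystals dissolve, and the complex accumulates in the liquid. The sediment is the excess drug. Ethanol would weaken binding, and there is no solid carrier to collect, so continue with the normal aqueous procedure.

1. Stop stirring, since the steady readings indicate equilibrium. Keep the flask at the same temperature while the powder settles.
2. Centrifuge if necessary, then pass the liquid through a low-binding 0.45 µm membrane. Keep the clear filtrate.
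3. Freeze the filtrate thoroughly and freeze-dry it. Weigh the product and store it tightly closed with desiccant, away from light.
4. Dissolve a weighed portion in a solvent that takes up both components, such as aqueous ethanol. Measure its UV absorbance against hydrocortisone standards in the same solvent, using a cyclodextrin blank.
5. Subtract the drug mass from the sample mass to obtain the carrier mass, allowing for moisture. Express loading as 100 × drug mass / carrier mass, and say which denominator you used.
6. Reconstitute some powder in water at the original concentration. It should give a clear solution.
7. If evidence of complexation is required, compare the product with a simple blend of the two ingredients by infrared spectroscopy or solid-state NMR.

A modest percentage by weight is normal, because the cyclodextrin is about four times heavier than the drug and not every cavity is occupied.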